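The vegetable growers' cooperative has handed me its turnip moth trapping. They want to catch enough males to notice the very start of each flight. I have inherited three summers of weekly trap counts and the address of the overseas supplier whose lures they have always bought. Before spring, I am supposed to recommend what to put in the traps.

A trap count reflects how well the bait suits local insects, and populations of one species can produce different pheromone blends. Reordering could therefore lock in poor catches, and our old counts wouldn't reveal it. I'll get a profile of what females here emit and have blends made to match, including versions with and without the best-known component. I'll compare them with our usual lure in randomized blocks of identical traps and choose by males per trap. I can't assume a gain in this moth until I've checked it in these fields.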